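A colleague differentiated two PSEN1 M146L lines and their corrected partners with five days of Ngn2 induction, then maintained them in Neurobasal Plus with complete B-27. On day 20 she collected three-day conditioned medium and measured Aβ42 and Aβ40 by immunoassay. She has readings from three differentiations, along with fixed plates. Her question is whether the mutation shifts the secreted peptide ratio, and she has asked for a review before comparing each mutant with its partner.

Her routine approach is suitable. The supplement would deserve attention if she were looking for a respiratory or oxidative-stress phenotype in these young neurons. Antioxidant-rich medium can conceal a loss of spare respiratory capacity, probably by buffering stress. For that question, B-27 minus antioxidants should be the primary condition from day 5, and the deficit may take until day 20 with Ngn2 alone, compared with day 12 when miR-9/9* and miR-124 are added.

What she measured, however, is secreted amyloid. Presenilin is the catalytic subunit of gamma-secretase, and its effect on the peptides released can be measured in complete medium. She can finish the analysis as follows.

1. Confirm that both peptides fall within the quantifiable range of their standard curves, and that duplicate readings agree. Check unused medium for background signal.

2. Verify that all wells had the same medium volume and collection interval, and that samples went through the same storage and thawing.

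3. Correct for dilution, put both concentrations in the same units, and divide Aβ42 by Aβ40 for each well.

4. Count nuclei and stain for maturation markers on the fixed plates to confirm that the cultures are comparable. Report each peptide relative to cell number as well, so readers can see which one drives any shift.

5. Average replicate wells within each line and differentiation. Compare each mutant with its corrected partner from the same batch, and show the size and uncertainty of the difference for both pairs.

Her conclusion should concern amyloid secretion, since these data say nothing about mitochondrial health. Should she later add respirometry, she ought to test both supplements side by side, because the masking effect has limited support and varies between laboratories. The present experiment needs no new cultures.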